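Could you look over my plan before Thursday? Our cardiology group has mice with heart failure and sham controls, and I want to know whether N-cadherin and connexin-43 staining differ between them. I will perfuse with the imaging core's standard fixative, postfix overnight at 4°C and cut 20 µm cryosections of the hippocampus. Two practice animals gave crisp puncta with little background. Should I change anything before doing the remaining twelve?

Keep the core's recipe and go ahead. Their glyoxal fixative contains acetic acid, which would concern me if you were staining myocardium. There, acid can sharply reduce contrast for these same two proteins, and strong formulations shrink the fibers, so heart work should start with 3% glyoxal in PBS alone. Your sections are hippocampus, however. Acidified glyoxal works well in brain, and your practice animals agree with that. The cardiac diagnosis gives you no reason to reformulate it.

1. Prepare one batch exactly as you did for the practice animals, and note its pH.
2. Alternate heart failure and sham mice during perfusion, keeping the postfixation time equal.
3. Wash, cryoprotect in sucrose, freeze and cut matching hippocampal levels.
4. Stain both groups together, including sections without primary antibody.
5. Image coded slides at constant settings, avoiding saturation.
6. Measure puncta density and intensity in predefined regions, average within each mouse, and compare the groups with the animal as the unit of analysis.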